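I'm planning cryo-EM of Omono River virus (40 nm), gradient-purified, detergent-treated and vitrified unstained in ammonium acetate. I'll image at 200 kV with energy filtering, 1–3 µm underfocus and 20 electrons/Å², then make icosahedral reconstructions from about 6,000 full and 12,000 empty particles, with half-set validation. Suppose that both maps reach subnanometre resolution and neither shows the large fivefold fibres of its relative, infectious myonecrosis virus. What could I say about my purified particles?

I first ask whether unstained particles could carry fibres that I simply cannot see. Contrast in single images is low, but 200 kV, energy filtering and 1–3 µm underfocus are well suited to protein features several nanometres across. The varied defocus fills in the gaps in contrast transfer, and 20 electrons/Å² is a modest dose. With twelve vertices per particle, I am averaging about 72,000 vertices in one map and 144,000 in the other. A map that resolves capsid helices could hardly miss a large, ordered fibre for lack of contrast.

Could the averaging erase it? A fibre that does not share fivefold symmetry would be smeared around the axis, but it should still leave a column of density, and even a flexible one would usually leave a base. Only very sparse or highly mobile fibres would vanish. I can look for those in unmasked, low-pass-filtered maps at a low contour, using a box wide enough to include them.

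Then I consider what the particles have been through. The gradient exposes them to concentrated solute, the detergent can loosen peripheral proteins as well as remove membranes, ammonium acetate replaces their usual ions, and blotting exposes them to the air–water interface. Any of these could remove a weakly attached fibre while leaving the shell intact. Full and empty particles share that history, so their agreement does not exclude it. This limits what I can say about native virus, but it does not make the maps a wrong description of the preparation.

I could therefore say that my purified particles, both full and empty, lack the large, ordered fivefold fibres seen on infectious myonecrosis virus. To claim that the virus never carries them, I would also need to image gently concentrated, detergent-free particles and look for a candidate fibre protein before and after purification.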